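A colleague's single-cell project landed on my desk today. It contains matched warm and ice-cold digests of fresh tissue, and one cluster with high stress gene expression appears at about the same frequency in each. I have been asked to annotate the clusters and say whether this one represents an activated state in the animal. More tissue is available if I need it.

My instinct is to trust the cold sample, but those cells were alive too. They could have made heat shock transcripts, plus others peculiar to chilling, and a shared response would look like agreement. The evidence for this is narrow, so I'll write "origin unresolved" and check directly.

I need replicates of both digests containing 10 mM 4-thiouridine, kept dark for roughly 30 minutes. Unlabeled digests will show background and whether the dose disturbs expression. Intact animals, labeled equally long and then homogenized, will show which genes normally turn over fast.

I'll fix the cells in 80% methanol, alkylate overnight at room temperature with 10 mM iodoacetamide, and quench with DTT before library preparation. Then I'll drop molecules with at least two T-to-C conversions at base quality 20 or above, rebuild the matrix, and recluster without touching the settings. I should vary that cutoff too.

If the cluster dissolves and its markers are heavily labeled only in digests, I'll attribute it to handling. If it stays, incomplete labeling or earlier stress could still explain it.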